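**Interpreting normal-looking mutants**

A hasty reader of ordinary Aspergillus niger plates would decide that the laboratory strain cannot make sclerotia, its compact resting bodies. Yet sparse colonies make plenty on malt extract agar with Triton X-100, for unknown reasons. Until the parent is induced, defective mutants look just like it.

Likewise, testing blood vessel cells in gel alone favours a dilute gel for brain organoids. Shaking breaks those droplets, while denser gel succeeds by delivering cells to the tissue as it degrades. The mechanisms need not match, but both simple tests omit conditions that bring out a difference.

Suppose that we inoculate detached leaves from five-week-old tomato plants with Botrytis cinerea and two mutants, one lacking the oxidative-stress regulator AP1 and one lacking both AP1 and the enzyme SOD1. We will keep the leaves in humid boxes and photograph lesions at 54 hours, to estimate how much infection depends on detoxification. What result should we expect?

Here too, one convenient setting stands for all, and it may never strain the function being measured. The leaf corresponds to the plain plate or bare gel, and the missing ingredient may be a strong oxidative burst, although that explanation is untested.

Expect little or no defect, which understates the dependence. On other hosts, AP1 loss generally reduces virulence. Arabidopsis is an exception, yet it exposes the double mutant clearly. Unlike the mould, then, Botrytis has no single revealing condition.

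1. Inoculate all strains simultaneously on attached bean, Nicotiana benthamiana and Arabidopsis as well, using 100,000 ungerminated conidia/mL.
2. Record lesion size and frequency at 48–60 hours in three runs.
3. Fit a strain × host interaction and, if it is supported, report each host separately.
4. Compare normal and RBOHD-impaired Arabidopsis, which has a reduced burst. Implicate host oxidants only if the mutant gains proportionally more than the parent.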